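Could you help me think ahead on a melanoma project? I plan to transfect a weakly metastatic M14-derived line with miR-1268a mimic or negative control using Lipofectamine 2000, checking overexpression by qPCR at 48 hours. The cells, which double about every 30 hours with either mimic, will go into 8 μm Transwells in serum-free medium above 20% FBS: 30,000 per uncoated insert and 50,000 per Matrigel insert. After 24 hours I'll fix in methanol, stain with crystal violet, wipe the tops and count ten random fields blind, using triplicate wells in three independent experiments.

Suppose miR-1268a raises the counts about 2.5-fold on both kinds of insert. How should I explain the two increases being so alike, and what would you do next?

The simplest explanation is that miR-1268a makes the cells more migratory, and that this one change raises both counts. There would be no evidence of an additional gain in ability to penetrate matrix.

Cells must move through the pores in both assays, so greater motility carries over into the Matrigel result. Dividing the invasion fold change by the migration fold change gives 2.5/2.5, or about 1. The different seeding numbers cancel because each insert type has its own control.

Faster division could inflate both counts too, but your cells double every 30 hours with either mimic. That allows roughly 1.7-fold growth over 24 hours in both arms, which drops out of the comparison.

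Next I would track single cells by time-lapse imaging to distinguish speed from directional response to serum, and test whether a miR-1268a inhibitor reduces migration in a line that expresses it well. Then look for targets among regulators of adhesion and the actin cytoskeleton, confirming the best with a 3′UTR reporter and a rescue experiment.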